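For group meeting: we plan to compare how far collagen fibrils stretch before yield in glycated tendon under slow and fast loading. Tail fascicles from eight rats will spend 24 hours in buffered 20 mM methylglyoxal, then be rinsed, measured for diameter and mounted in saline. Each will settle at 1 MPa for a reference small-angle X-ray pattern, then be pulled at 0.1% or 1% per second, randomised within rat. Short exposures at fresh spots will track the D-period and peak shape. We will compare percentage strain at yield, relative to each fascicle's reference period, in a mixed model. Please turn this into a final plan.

If fibrils appear to stretch further under fast loading, we'll want to say they had less time to slide, so we should consider what else differs between the arms. Rat and glycation treatment are balanced by randomising within rat. Methylglyoxal may shift the resting D-period, but each fascicle has its own reference. The 1 MPa preload takes up a little strain, equally at both rates. Untreated controls would matter if we were claiming that glycation causes the rate dependence, but our question sits entirely within glycated tendon.

Beam damage could mimic early yield, though short exposures at fresh spots make that unlikely, and saline keeps the longer pulls from drying. Moving between spots adds variation along the fascicle, which should mostly be scatter. Uneven loading among fibrils could flatten the mean D-period while some keep stretching, but we are already recording the peak shape that would reveal it.

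Timing is the one thing that could follow loading rate exactly. If yield comes at a few percent tissue strain, a fast pull gets there in a few seconds. At a common frame rate, it would have a tenth as many patterns, each smeared over ten times the strain. We could then miss the turning point and report a rate effect between identical fibrils. How large that risk is depends on the detector and stage speeds, but avoiding it costs no extra tissue.

The final plan keeps the incubation, preload, randomisation and mixed model as proposed, with rat as a random effect. We will trigger exposures at equal strain increments in both arms, about every 0.2%, using the same exposure of 50 ms or less. That means a pattern every two seconds in slow pulls and five per second in fast ones, so yield is located with the same resolution and total dose.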